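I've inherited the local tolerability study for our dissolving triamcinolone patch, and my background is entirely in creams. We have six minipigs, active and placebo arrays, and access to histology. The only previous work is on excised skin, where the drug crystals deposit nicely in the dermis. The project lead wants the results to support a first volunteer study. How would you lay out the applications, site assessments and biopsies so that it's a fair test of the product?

I'd make each pig its own control and follow sites through recovery. Unlike a cream, this leaves a dermal steroid depot, which can mask early inflammation and cause atrophy weeks later.

1. Map active, placebo, needle-free backing and untreated sites about 5 cm apart, rotating positions between pigs. Add intradermal triamcinolone as an atrophy comparator, placed well away.
2. Use the clinical applicator, highest intended dose and at least the clinical wear time. Inspect and assay used patches, since failed delivery looks like good tolerability. Tips made mostly of poorly soluble drug can take days to detach in living minipigs despite depositing well in excised skin. If yours are mostly drug, first pilot the clinical wear time against 24, 48 and 72 hours. Use the shortest tolerated wear at which tips are gone and residual drug levels off, matching it for controls.
3. Photograph and score erythema and oedema blind at baseline, at 1, 24, 48 and 72 hours after removal, then weekly. Record blanching, pigmentation and infection, with water loss for barrier recovery and ultrasound for thickness.
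4. Take 8 mm biopsies including fat around days 3, 28 and 90, using a separate site each time. Request blinded H&E and collagen staining for atrophy and foreign body reaction. Freeze half to confirm the depot by polarised microscopy, because routine processing can dissolve the crystals.
5. Measure plasma drug and morning cortisol before and after dosing, as systemic steroid could affect control sites.

Keep spare sites for longer recovery if crystals or thinning persist. Before dosing, agree the protocol with your regulatory toxicologist, since supporting a volunteer study normally requires GLP and clinically representative patches.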